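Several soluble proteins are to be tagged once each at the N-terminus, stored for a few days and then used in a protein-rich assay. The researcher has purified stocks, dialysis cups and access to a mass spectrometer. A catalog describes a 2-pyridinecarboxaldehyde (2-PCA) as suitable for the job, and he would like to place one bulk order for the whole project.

**1. What experiment should come before the order?**

He should cross every protein with several reagents on a small scale. A 2-PCA is a reasonable starting point, but its mechanism cannot guarantee how a particular protein will respond, and close analogues may differ greatly.

First he confirms that the termini are unblocked. Proline at position two excludes 2-PCAs and triazolecarbaldehydes. His panel should contain different 2-PCAs and alternatives such as a triazolecarbaldehyde, an oxazoline, 2-ethynylbenzaldehyde, or benzaldehyde with cyanoborohydride. The last three can modify lysines too. Each reaction contains 50 µM protein and 100 equivalents of reagent, or 10–25 for ethynylbenzaldehyde, and runs for 23 hours in phosphate at pH 7.5 and 37 °C.

**2. How can he judge where the tags went?**

He acquires intact spectra, dialyzes for 24 hours at 4 °C, and acquires them again. He divides singly tagged intensity by total intensity, including untagged protein, and records multiple tagging separately. With 2-PCAs, a mass 18 Da above the expected dehydrated product warns of possible off-target attachment.

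The crucial sign is multiple tagging that survives dialysis. It means that molecules with just one tag may carry it in the wrong place, even in a protein without lysine. He must then change reagent or locate the tag by digestion and tandem mass spectrometry. Such adducts are poorly characterized, and their frequency is not established.

**3. What determines the final purchase?**

The deciding quantity is correctly located single tag at assay time. He samples conjugates for up to a week at storage and assay temperatures, with dialysis to stop released reagent from rebinding. Fractional loss equals 1 − (tagged fraction now / tagged fraction initially). Since his assay is rich in protein, he also challenges them with 1,000 equivalents of a dipeptide. Shifting pH between 6 and 8 is unlikely to rescue an unstable conjugate. He buys one reagent only if all proteins pass, and repeats the checks with his actual payload.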